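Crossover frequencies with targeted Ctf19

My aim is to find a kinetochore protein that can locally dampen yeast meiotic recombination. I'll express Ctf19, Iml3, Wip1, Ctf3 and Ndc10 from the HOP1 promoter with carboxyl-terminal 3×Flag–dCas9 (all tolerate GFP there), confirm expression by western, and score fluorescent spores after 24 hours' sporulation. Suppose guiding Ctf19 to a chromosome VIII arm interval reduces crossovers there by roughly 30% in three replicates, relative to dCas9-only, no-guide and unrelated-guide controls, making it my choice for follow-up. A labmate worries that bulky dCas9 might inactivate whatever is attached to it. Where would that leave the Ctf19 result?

In this assay, dCas9 holds a protein at the guide's target, where it can recruit its usual partners. If the fusion inactivated Ctf19, it should behave like dCas9 alone, leaving crossovers at the control level. Inactivation would therefore hide an effect, whereas you see a reproducible reduction that requires both Ctf19 and the correct guide.

The Ctf19 result stands, and it is a sound choice for follow-up. Any partial impairment would most likely make 30% an underestimate of what it can do. Your labmate's point applies to candidates that show no effect, since a western band and tolerance of GFP don't guarantee a working dCas9 fusion.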